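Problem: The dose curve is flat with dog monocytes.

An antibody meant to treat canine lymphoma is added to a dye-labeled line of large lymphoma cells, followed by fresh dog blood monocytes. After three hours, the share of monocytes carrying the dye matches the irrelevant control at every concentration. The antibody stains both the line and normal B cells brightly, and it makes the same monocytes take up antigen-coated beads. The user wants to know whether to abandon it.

Likely cause: The targets may be too big for a monocyte to enclose, which can make an active antibody look inactive. Bright staining shows only binding, and bead uptake does not show that a whole cell can be swallowed. More antibody is unlikely to help.

Remedy: Change the target first.

1. Purify primary dog B cells, which are smaller than monocytes, and label them with dye.
2. Incubate 30,000 per well with antibody for 30 minutes at 37°C, starting at 0.05–1 µg/mL. Include irrelevant isotype and no-antibody wells.
3. Add 90,000 monocytes carrying a second dye, and allow three hours.
4. Wash, and stain a separate B-cell surface marker to exclude attached targets.
5. Gate on the no-antibody wells. Subtract the isotype percentage of target-positive monocytes from the test percentage.

Confirmation: This advice comes from limited work on human cells, size is only the probable cause, and laboratories disagree. Check by putting the line on the same plate. If only primary cells are taken up, the flat curve reflected the target.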